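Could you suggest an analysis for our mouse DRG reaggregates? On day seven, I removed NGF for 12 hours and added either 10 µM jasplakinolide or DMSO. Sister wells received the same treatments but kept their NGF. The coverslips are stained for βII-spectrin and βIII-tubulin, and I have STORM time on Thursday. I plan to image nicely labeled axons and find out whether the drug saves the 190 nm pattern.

Spectrin can stay ordered while covering less of the axon. At 10 µM, jasplakinolide preserves the pattern in most regions but empties some stretches, whereas 12 hours without NGF disorders spectrin without reducing coverage. Picking nicely labeled axons would therefore exaggerate the rescue.

Choose axons by tubulin alone. Take unbundled ones thinner than 700 nm, from about 3 mm beyond the cell bodies to 40 µm before the tip. Limited evidence suggests that even healthy proximal axons look poorly periodic, so confirm this zone in your NGF-fed controls.

In registered widefield images, calculate occupancy as spectrin-positive tubulin centerline length divided by total centerline length, using one background-derived threshold. Check that tubulin is continuous and focused across gaps.

On Thursday, bin localizations at 10 nm, autocorrelate adjacent 1,900 nm segments, and average per axon. Amplitude is the peak near 190 nm minus the trough near 95 nm. Report it with and without empty segments, beside occupancy. Evidence for the depletion is narrow, so estimate its size from your drug-plus-NGF wells.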